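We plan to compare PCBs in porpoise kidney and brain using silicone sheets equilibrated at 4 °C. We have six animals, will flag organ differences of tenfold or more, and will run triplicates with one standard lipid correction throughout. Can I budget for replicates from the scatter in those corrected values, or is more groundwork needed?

You are applying one correction to unlike samples. That misleads when the unwanted share of a signal varies enough to rival the contrast being sought.

Here that share is PCB carried in lipid that the silicone absorbs. Uptake depends on the organ and doesn't follow fat content: on limited evidence, sheets gain about 0.3% in brain and 0.6% in the leaner kidney. Close comparisons therefore need each sheet corrected by its own weight gain.

Your threshold, however, is tenfold. Assuming equal uptake inflates the kidney-to-brain ratio by only about 7%, which cannot make similar organs look that different. Keep the standard correction, compare organs within each animal, and budget from the scatter as planned.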